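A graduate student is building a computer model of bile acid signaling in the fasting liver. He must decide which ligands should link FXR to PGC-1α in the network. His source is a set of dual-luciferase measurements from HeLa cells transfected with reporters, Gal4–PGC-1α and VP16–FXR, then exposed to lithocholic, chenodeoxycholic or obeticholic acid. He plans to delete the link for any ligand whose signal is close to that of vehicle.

Which missing component makes those deletions unsafe?

He supplied no RXR. Gal4 removes the need for RXR in DNA binding, but coactivator recruitment can still depend on it, possibly because the cells make too little for overexpressed FXR. Under these conditions, even a potent agonist can read as inactive with PGC-1α, so he could erase a real connection.

What should he do before editing the network?

He should compare transfections with and without RXRα that lacks Gal4 and VP16, varying it around 5 ng per well of a 96-well plate at constant total DNA. Using strong and weak agonists, he finds the lowest dose giving reproducible, clear induction, then remeasures all three ligands. Each firefly/Renilla ratio is divided by the vehicle ratio from matching plasmids. Swapping in empty VP16, with RXR retained, checks FXR dependence.

What would a restored signal justify?

It would support keeping the link as recruitment in the presence of RXR, which might also touch PGC-1α. Evidence from one cell line cannot establish that link's strength in liver.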